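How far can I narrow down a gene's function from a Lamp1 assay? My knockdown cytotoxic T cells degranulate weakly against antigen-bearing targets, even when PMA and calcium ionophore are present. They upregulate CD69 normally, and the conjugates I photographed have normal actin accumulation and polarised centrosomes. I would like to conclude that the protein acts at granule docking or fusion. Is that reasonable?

You cannot place it there yet, because losing the integrin adaptor talin produces the same pattern. The drugs can switch CD69 on strongly while eliciting only modest secretion. The extra release against targets still depends on integrins, and photographing conjugates leaves out every cell that failed to stick.

Most importantly, run the drugs without targets alongside the drugs with targets, and subtract the first Lamp1 value from the second. If knockdown removes only this added portion, investigate contact. If it reduces the target-free response, investigate secretion, as long as controls are well above unstimulated cells.

Next, mix differently dyed T cells and targets 1:1, spin at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Score double-positive events over total T cell events. If contact looks impaired, assess ICAM-1 adhesion and use DNA tension probes to assess pulling. Turn to docking once contact checks out.

Findings vary among groups, so test your own controls with 10 µg/mL LFA-1-blocking antibody against an isotype. Ineffective blockade still leaves other integrins possible.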